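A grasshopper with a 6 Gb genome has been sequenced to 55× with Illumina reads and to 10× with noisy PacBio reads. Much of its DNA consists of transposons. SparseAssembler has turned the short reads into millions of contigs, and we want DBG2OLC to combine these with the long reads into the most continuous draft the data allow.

Reads sample a genome roughly evenly, so single-copy contigs share a depth D. Collapsing n repeat copies gives about nD, while errors give much less than D. DBG2OLC overlaps long reads through shared contigs, so deep contigs link unrelated reads, shallow ones add noise, and tiny ones offer few informative k-mers.

Therefore, plot depth against length and read D where long contigs cluster. Keep contigs above 300 bp at roughly 0.5D to 1.5D. Most may go, but long reads still carry the discarded sequence, so length and contiguity can both rise. Evidence is limited, so compare an unfiltered run.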